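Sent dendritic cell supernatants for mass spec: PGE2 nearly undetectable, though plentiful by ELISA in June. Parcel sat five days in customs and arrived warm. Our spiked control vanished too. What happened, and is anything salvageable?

The PGE2 almost certainly degraded in transit. In warm medium it dehydrates to PGA2 and then isomerizes to PGB2, and serum albumin speeds this up. Losing the spike fits, assuming you added it before shipping, so this result doesn't contradict your June ELISA.

Ask the facility whether its own deuterated internal standard was recovered normally. If so, the loss happened before extraction. If not, they should check their extraction and instrument before you send more.

Some things may be salvageable.

- Aliquots kept at minus 80°C are your best option. Recheck one by ELISA and send its unthawed twin.
- The facility could look for PGA2 and PGB2 in the shipped samples. That would support degradation, but won't reliably give the original concentrations.
- Other lipids from this parcel are suspect too, since warmth both destroys oxylipins and creates them by oxidation.

If nothing was retained, repeat the stimulation, spin out the cells and freeze aliquots immediately. Add deuterated PGE2 at collection, agreed with the facility, to correct for later losses. Ship early in the week with a week's dry ice, customs paperwork cleared in advance and a courier that replenishes the ice, or use a domestic facility. Keep half of every sample at home.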